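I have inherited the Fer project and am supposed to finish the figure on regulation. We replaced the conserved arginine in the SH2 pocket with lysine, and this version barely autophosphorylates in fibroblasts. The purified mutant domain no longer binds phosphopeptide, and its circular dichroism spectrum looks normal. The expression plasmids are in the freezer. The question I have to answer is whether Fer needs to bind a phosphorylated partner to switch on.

The standard argument runs that the domain folds, binding is gone, and so binding drives activity. Its flaw is that the SH2 domain also activates the kinase by touching it. Replacing the arginine could disturb that surface with no ligand involved, and circular dichroism would miss it.

So I will first list the contact residues from an active-state model. Then I will make both SH2 domains with ¹⁵N and record ¹H-¹⁵N HSQC spectra without peptide, matching pH, salt, temperature and concentration. If I cannot find backbone assignments, I will need ¹³C/¹⁵N protein too.

For each residue I will calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²], flagging vanished peaks and shifts about two standard deviations above the barely moving majority.

Where those residues lie decides my figure legend. If they stay within the pocket, a selective binding defect is supported. If they reach the contact, I can write only that an intact pocket is needed and appears coupled to the interface. Shifts can reflect altered local charge without a weaker contact, so I would then test whether phosphopeptide stimulates purified wild-type Fer.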